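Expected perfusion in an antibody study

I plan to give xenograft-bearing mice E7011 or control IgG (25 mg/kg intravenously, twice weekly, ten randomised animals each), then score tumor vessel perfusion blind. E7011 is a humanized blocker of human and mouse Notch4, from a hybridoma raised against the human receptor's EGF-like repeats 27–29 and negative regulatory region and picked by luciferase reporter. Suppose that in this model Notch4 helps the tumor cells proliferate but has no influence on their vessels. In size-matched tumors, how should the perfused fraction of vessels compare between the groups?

If Notch4 has no influence on these vessels, a perfusion difference would need some other route, and the most obvious is cross-reaction with another Notch receptor. Blocking endothelial Notch1 causes excessive sprouting of poorly perfused vessels, and blocking Notch3 could disturb mural cells. Since E7011 recognises mouse Notch4, host proteins are clearly within its reach, and selection in a reporter assay does not itself prove selectivity.

To change your result, though, the antibody would have to bind one of those receptors at an inhibitory site and block a substantial share of its signalling. Your dose is high enough that moderate affinity could matter, but Notch4 is the most divergent family member, and the negative regulatory regions differ enough for antibodies against them generally to distinguish the receptors. Recognising the same receptor in two species is much easier than recognising a paralogue. Meaningful cross-blockade is therefore unlikely, and nothing you describe points to it.

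The other route is indirect. Slower proliferation gives smaller tumors, which can have less compression and necrosis, and so better perfusion. That could matter in a comparison on a fixed day, but size matching removes most of it. Treated tumors will be somewhat older at the same size, and their vessels could be slightly more mature. It would take a long growth delay and a strong dependence of perfusion on age to produce a clear difference, so I would expect this to be small beside the variation between tumors.

Under your supposition, the perfused fraction should be about the same with E7011 and control IgG. Treated tumors should grow more slowly and reach the matching size later, but once there, a similar proportion of their vessels should carry flow.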